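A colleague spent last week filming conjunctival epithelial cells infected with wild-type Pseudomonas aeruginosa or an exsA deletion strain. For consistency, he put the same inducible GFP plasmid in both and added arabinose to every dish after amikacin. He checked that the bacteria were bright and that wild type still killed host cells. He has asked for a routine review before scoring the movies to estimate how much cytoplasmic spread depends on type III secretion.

These movies may understate that dependence. Arabinose induction of the plasmid can reduce secretion and leave fewer wild-type bacteria spreading, whereas the deletion strain is confined to vacuoles already. His checks do not settle the matter, since fluorescence and host killing can look normal despite reduced spread.

He should repeat the comparison with wild type carrying GFP under a type III secretion promoter and receiving no inducer. The deletion strain cannot activate that promoter, so it keeps its plasmid and gets 1% L-arabinose 30 to 45 minutes after amikacin is added at 3 hours. He should then score location hourly from 4 to 20 hours in invaded cells excluding propidium iodide.

Because evidence for this bias is limited, he should first compare wild-type spread under both labels. He should also examine EGTA-triggered secretion on a density-normalized gel, varying plasmid and arabinose independently. The original movies are usable for this estimate only if both behaviors are preserved.

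His new results will omit wild-type bacteria whose secretion system stays off. Counting those requires inside/outside antibody staining of parallel fixed dishes.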